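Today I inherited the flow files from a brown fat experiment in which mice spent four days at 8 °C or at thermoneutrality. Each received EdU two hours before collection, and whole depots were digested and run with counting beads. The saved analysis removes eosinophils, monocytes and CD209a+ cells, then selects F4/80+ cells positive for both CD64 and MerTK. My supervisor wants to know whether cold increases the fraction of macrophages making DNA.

Proliferation readings in cold brown fat can mislead when F4/80 alone defines a macrophage, because monocyte-derived dendritic cells share that marker and may supply much of the label. Here the gate requires both CD64 and MerTK, and CD209a+ cells have already been removed. The cells have been identified as macrophages, so I can make the ordinary comparison with the files I have.

1. I will check compensation and acquisition stability, and confirm that the live, singlet and CD45 gates fit every sample.

2. I will set the EdU threshold against a negative control, ideally tissue from an uninjected mouse taken through the same detection reaction. Macrophages are autofluorescent, so their own background is the right reference. I will fix the threshold before looking at the group labels.

3. For each mouse, I will divide EdU+ macrophage events by all macrophage events. I will keep the raw counts beside the percentages, since a fraction based on a handful of events is imprecise.

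4. I will calculate macrophages per depot as macrophage events multiplied by beads added, divided by beads acquired, and then divided by the fraction of the digest stained. Multiplying by the EdU+ fraction gives the number of labelled macrophages per depot.

5. I will plot every animal and report the difference between temperatures with a confidence interval, treating the mouse as the replicate and accounting for shared cages where needed.

If labelling rises, I will write that cold increases the fraction of macrophages in S phase. If it does not, I will report how large an increase the interval still allows. Either statement applies to the two-hour window on day four. No further staining is needed to answer my supervisor, so I can start this afternoon.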